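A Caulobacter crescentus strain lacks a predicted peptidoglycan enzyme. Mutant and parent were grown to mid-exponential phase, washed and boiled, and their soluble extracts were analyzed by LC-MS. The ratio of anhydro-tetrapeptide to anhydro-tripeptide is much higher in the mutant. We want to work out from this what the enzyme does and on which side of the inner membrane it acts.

Follow the fragments. Turnover releases whatever stems the wall contains, and AmpG imports them. Thus, soluble tripeptide supply = release from the wall + cytoplasmic trimming of tetrapeptide.

Periplasmic L,D-transpeptidases feed the first term, and an L,D-carboxypeptidase provides the second. Losing either can raise your ratio, so each term needs its own measurement.

For the first, profile digested sacculi, where transpeptidase loss depletes tripeptides and 3-3 cross-links. For the second, measure UDP-MurNAc-tetrapeptide, which accumulates when Mpl reuses untrimmed stems. Finally, eliminate the second term by deleting ampG in both strains. Any remaining anhydro-tetrapeptide difference, across cells and supernatant, points upstream of import.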